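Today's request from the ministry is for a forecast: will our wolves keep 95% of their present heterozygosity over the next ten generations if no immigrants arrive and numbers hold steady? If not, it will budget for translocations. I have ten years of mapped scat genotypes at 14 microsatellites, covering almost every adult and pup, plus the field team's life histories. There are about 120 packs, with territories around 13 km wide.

The natural first move is to purge close relatives over a wide radius, run COLONY and project from its effective size, Ne. I'd even assume that result was optimistic, because removing siblings ought to push Ne up. But in a sample this complete, purging beyond territory scale can pull it down by something like 40%.

That could reverse my advice. The fraction of heterozygosity retained after t generations is (1 − 1/(2Ne))^t. An Ne of 120 keeps about 96% over ten generations, whereas 70 keeps about 93%. The target needs an Ne near 100, so a filter setting could trigger translocations. The effect is thinly documented and unexplained, which means testing it here.

1. I'll divide the data into two five-year generations.
2. I'll simulate known kin from our allele frequencies and pick a relatedness cutoff for parents, offspring and full siblings.
3. I'll discard one of each qualifying pair only within 13 km.
4. I'll use COLONY's full likelihood with the appropriate mating system, making sure the remaining sample is comparable in magnitude to Ne.
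5. I'll also try 8, 18 and 25 km, recording estimates and sample sizes alongside random subsets of the same sizes. A drop across those runs is no evidence of decline.
6. I'll calculate Ne = (kN − 1)/(k − 1 + V/k) from N territorial adults and the mean k and variance V of lifetime offspring that won territories, counting only finished lives. I expect something near the pack count. I'll keep the distance that follows this benchmark in both periods, matching to their last years if the population grew.
7. I'll compare against summed local linkage disequilibrium estimates, provided FST is under about 0.2, limiting each genetic group's radius to twice the local mean dispersal distance.

Only then will I project the latest estimate and its confidence limits. If they straddle the target, I'll tell the ministry that the data can't settle the question.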